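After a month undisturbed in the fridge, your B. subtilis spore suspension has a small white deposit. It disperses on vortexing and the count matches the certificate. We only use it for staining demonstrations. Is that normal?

Yes, that's completely normal. Spores are denser than water and settle into a white deposit when left standing. Since yours disperses and the count matches the certificate, it's fine to keep using. Store it tightly capped in the fridge, and vortex just before taking each sample so that your smears are consistent.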